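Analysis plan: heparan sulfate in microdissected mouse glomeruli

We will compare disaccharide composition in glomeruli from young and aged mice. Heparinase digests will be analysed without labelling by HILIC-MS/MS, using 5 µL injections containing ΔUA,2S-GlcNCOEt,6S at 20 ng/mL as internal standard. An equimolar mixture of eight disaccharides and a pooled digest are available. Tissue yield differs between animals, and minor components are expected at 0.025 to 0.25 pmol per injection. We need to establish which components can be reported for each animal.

The priority is to determine whether the internal standard sets the floor for ΔUA,2S-GlcNAc,6S, the analyte it most resembles. Each injection carries about 0.17 pmol of standard, seven times our lowest expected amount. Any accompanying background would inflate low-yield samples and could mimic an age effect. Optimising for the labile trisulfated species would miss this. The penalty may be around tenfold in required material, although evidence is limited and the mechanism unconfirmed.

1. Before concentrated standards, we will inject solvent and replicate blanks containing only internal standard, extracting all analyte transitions.

2. We will repeat the spiked blanks at 5, 10 and 40 ng/mL. Background that scales with concentration will be attributed to the spike.

3. We will compare that background with authentic analyte. Matching retention and fragment ratios will suggest an impurity, which higher resolution cannot remove, and prompt a lower spike, new lot or different standard. A peak following the internal standard's retention will suggest co-isolation or in-source products and prompt changes to isolation width, fragments or gradient.

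4. The lowest spike giving precise areas will be used at the same final concentration throughout.

5. We will define R as summed analyte fragment area divided by internal standard area and regress it on amount, including 0.025, 0.05, 0.1 and 0.25 pmol. Uncorrected curves will be inspected for a positive intercept or plateau. Detection and quantification limits will be estimated as 3.3s/slope and 10s/slope, where s is the standard deviation of R in spiked blanks, and verified with replicate low standards.

6. Single-point estimates will use a calibrant well above background and be labelled semi-quantitative: amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

7. We will dilute the pooled digest at constant spike and flag any component whose share rises. Signals indistinguishable from spiked blanks will be reported as not detected.

These checks will be repeated after any change of lot, spike or instrument. If spiked blanks are clean, troubleshooting will move to sulfate loss, adducts, adsorption and matrix suppression.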